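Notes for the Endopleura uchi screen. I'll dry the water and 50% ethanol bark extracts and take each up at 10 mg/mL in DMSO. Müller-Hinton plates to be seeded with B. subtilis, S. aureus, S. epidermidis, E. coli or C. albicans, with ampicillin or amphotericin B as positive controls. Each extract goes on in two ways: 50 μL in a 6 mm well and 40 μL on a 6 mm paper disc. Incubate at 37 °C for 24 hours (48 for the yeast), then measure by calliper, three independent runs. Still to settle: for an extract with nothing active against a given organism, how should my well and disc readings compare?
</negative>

Let's put ourselves in the place of a cell beside the well. Fifty microlitres of neat DMSO arrives, and over the next minutes water moves in while solvent moves out. Right at the rim we meet an inhibitory concentration, since sustained exposure to roughly 10% stops or slows many bacteria, and Candida tolerates somewhat less. Could that leave a zone with no active extract at all?

We need to see how long it lasts. DMSO diffuses several millimetres in an hour or two. In agar 4 mm deep, a circle of 1 cm radius holds about 1.2 ml, so within several hours our dose averages roughly 4%, and it keeps falling. As cells a millimetre or two out, we mostly experience an extended lag, then have the rest of the 24 or 48 hours to grow. Any lasting damage should be confined to the very edge.

Now we sit beside the disc. Forty microlitres is more than an ordinary 6 mm disc holds, roughly 20 μl, so some may run over the surface and briefly bathe us. That thin film is quickly diluted by the agar beneath. It could leave an untidy margin and distort the zone of an active extract, so thick discs or a smaller load would be neater, but it is unlikely to clear a lawn. With either method, we may also find bark tannins staining the agar or precipitating its proteins around us. A brown or cloudy halo with growth in it is not inhibition.

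For an inactive extract, then, we should expect the two readings to agree, with lawn growing essentially up to both well and disc. We record both as no zone, or 6 mm if our convention includes their diameter. A DMSO-only well and disc at the same volumes will document that baseline for each organism.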